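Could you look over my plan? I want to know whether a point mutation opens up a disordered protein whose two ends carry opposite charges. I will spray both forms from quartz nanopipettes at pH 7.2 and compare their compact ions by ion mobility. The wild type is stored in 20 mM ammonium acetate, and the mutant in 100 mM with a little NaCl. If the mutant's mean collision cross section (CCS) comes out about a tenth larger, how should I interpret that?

You could not assign that difference to the mutation, because the buffers alone might produce it. In N-terminally acetylated α-synuclein sprayed from nanopipettes, mean CCS is about a tenth lower in 20 mM ammonium acetate than in 100 mM, and NaCl can almost eliminate the compact ions. With NaCl, the direction reflects expansion in solution, probably because salt screens attraction between the ends. Your protein may respond similarly, so proceed as follows.

1. Exchange both forms into the same batch of 20 mM ammonium acetate at pH 7.2, without NaCl. This matters most, since it removes the mismatch and is the best first try for compact ions.

2. Prepare each form in 100 mM ammonium acetate as well, and in 100 mM plus 25 mM NaCl. Run all three conditions in triplicate at the same pH, because a different charge pattern or emitter could change the direction.

3. Match the emitters and keep the settings gentle and fixed. On a Synapt HDMS, workable values are 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap.

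4. Weight each charge state's CCS distribution by its intensity and sum over all charge states. Following a single peak would miss movement towards higher charge.

5. Measure the compact fraction with one CCS boundary throughout, and record absolute precursor intensity. Include adduct peaks, but don't dismiss a shift as sodium sticking to the protein, since adducts do not set the direction in α-synuclein.

6. Use diffusion NMR or small-angle X-ray scattering before saying that the chain opens in solution. Salt may also alter charging or suppress low-charge signals, so CCS may not track the size of an expansion.

Keep the low-salt buffer unless a saltier one gives more compact ions. Credit the mutation with a CCS change only if the difference survives in matched buffer and exceeds the scatter between replicates.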